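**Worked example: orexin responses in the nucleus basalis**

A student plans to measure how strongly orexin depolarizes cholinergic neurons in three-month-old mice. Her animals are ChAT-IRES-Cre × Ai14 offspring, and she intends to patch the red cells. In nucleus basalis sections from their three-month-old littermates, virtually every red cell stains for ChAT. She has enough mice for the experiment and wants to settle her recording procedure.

Fluorescence in a reporter cross misleads when cells that once expressed Cre differ from the adult population of interest. This is a real concern with Vgat-IRES-Cre, where a cross can mark the majority of basal forebrain cholinergic neurons. The remedy there is to inject adults with roughly 30 nl of Cre-dependent AAV and record four weeks afterward.

Here, the littermate sections settle the matter. They share her driver, reporter, region and recording age, and their red cells are cholinergic. This is the usual outcome for ChAT crosses, which tend to be as specific in this region as adult injection. Not every laboratory finds the same, so readers should stain their own colonies, but she already has that evidence. She should proceed with the mice she has.

1. Document specificity from the existing sections as the number of red, ChAT-positive cells divided by the total number of red cells in the nucleus basalis. Virtually complete overlap meets the working target of 95%.
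2. Cut coronal slices at 250 µm in cold NMDG solution and let them recover.
3. Look over each animal's slices under fluorescence, as is routine with any cross. Leave out any mouse with plainly off-target expression.
4. Patch healthy red neurons within the nucleus, with biocytin in the pipette.
5. Record a stable baseline, apply orexin, and wash it out. Subtract the baseline membrane potential from the potential during application.
6. Fix the slices and confirm the location and identity of the filled cells.
7. Report the responses as those of cholinergic neurons, giving the numbers of both cells and mice.

Switching to virus would cost her a surgery for each animal and a month of waiting, with no expected gain in specificity.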